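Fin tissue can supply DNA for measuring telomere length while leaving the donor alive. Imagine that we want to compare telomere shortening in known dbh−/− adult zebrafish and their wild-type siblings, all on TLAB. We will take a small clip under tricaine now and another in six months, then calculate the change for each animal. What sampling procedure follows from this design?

Each difference requires two clips, so each donor must survive the first. Experience, as yet without controlled testing, is that dbh−/− adults often die after the customary 0.16 mg/ml tricaine but survive 0.08 mg/ml. Homozygotes should therefore get 0.08 mg/ml. Matching treatment means trying it on siblings too, where it may or may not suffice, so we must verify unresponsiveness before every cut. We then tabulate depth, exposure time, recovery and deaths by genotype. We stop for veterinary advice if anesthesia is inadequate or mutants die disproportionately, and otherwise use the same dose for the second clip.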